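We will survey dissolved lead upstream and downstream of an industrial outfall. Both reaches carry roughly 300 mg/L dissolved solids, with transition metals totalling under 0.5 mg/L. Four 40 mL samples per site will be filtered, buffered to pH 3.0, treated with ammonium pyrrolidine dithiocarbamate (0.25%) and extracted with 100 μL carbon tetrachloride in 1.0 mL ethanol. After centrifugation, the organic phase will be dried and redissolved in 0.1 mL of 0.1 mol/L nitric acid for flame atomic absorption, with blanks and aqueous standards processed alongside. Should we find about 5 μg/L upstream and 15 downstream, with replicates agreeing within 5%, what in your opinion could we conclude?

I'll first ask what else the dithiocarbamate binds. It takes up iron, copper and other transition metals, but 0.5 mg/L is only roughly 10 μmol/L, against about 15 mmol/L reagent at a final 0.25%. Even a hundredfold less would leave an excess, so neither competition nor some acid decomposition should starve the lead. Calcium, magnesium and sodium mostly stay in the water and never reach the flame. Co-extracted metals do reach it, but at no more than about 200 mg/L they are most unlikely to triple a lead signal.

Then I consider what the dull steps add or remove. Filters and tubes can adsorb lead, while buffer, solvents and nitric acid can contribute it. Ethanol slightly increases solvent loss into the water, drying leaves a residue that must redissolve, and the acid has to release lead from it. Processed blanks and standards cover these shared effects reasonably well, provided they are filtered too. To invent the difference, handling would have to add 0.4 μg consistently to downstream tubes alone, or lose two thirds of the lead only upstream. I see no reason for either in such similar waters. The final solutions would contain roughly 2 and 6 mg/L at full recovery, comfortably measurable by flame.

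The pH 3 buffer also frees lead from carbonate, organic matter and fine colloids. Because filtration comes first, it cannot leach suspended sediment, and whatever passed the filter already counts as operationally dissolved. A strong chelator in the effluent could hold some lead back, but that would understate the increase.

I would conclude that dissolved lead was about three times higher downstream, by roughly 10 μg/L, at the time of sampling. That supports a lead input between the sites, consistent with the outfall, and sampling the effluent itself would firm up that attribution.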